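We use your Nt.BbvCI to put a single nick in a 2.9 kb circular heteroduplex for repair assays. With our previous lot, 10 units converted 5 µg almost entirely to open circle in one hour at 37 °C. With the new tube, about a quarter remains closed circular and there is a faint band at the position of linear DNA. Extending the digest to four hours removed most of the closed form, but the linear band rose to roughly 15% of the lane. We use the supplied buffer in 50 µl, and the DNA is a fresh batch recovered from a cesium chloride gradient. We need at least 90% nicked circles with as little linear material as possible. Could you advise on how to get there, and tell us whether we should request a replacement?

I would clean up the DNA before replacing the enzyme. Residual cesium chloride or ethidium is the likeliest cause of slow nicking, although a weaker lot is possible. The linear band could reflect overdigestion or a contaminating nuclease in either tube.

Extract any ethidium with water-saturated butanol, dialyze against TE, then ethanol precipitate and wash twice with 70% ethanol. Titrate 0.5, 1, 2 and 4 units per µg in fresh buffer at 37 °C, sampling at 30 and 60 minutes. Scale up the mildest condition giving 90% nicked circles, keeping enzyme below 10% of the volume. Stop with EDTA and purify promptly.

Alongside, digest a trusted plasmid with one BbvCI site, using both lots if possible, and incubate your heteroduplex for four hours in buffer alone. If only the heteroduplex digests poorly, the DNA is responsible. Nicking or linearization without enzyme indicates nuclease in the DNA or buffer. If the new lot underperforms or linearizes the trusted plasmid at 2 units per µg in one hour, request a replacement and send us the lot number and gel image.

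To rescue existing material, exonuclease V (RecBCD) with ATP removes linear DNA while sparing nicked circles. Gel purification removes both unwanted forms, at some cost in yield. Another gradient would leave linear and nicked DNA together.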